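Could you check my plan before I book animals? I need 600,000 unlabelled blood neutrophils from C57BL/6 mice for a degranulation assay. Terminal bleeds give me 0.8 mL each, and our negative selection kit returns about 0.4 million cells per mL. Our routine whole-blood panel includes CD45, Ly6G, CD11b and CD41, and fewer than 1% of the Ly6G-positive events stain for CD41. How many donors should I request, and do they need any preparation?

The usual approach is to bleed untreated mice and run the kit, which can lose many neutrophils when they carry bound platelets. In that case, depleting the donors' platelets beforehand can improve recovery. Your neutrophils, however, are almost all negative for the platelet marker CD41 before selection, so there are hardly any aggregates to rescue. Go ahead with untreated donors and your existing protocol. Each mouse should supply 0.8 × 0.4 million, or 320,000 cells. Two will just cover the assay, and a third would allow for a short bleed.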